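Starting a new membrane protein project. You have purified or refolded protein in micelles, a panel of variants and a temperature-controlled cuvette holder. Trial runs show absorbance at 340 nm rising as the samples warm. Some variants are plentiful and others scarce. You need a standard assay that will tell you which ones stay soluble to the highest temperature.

An aggregation midpoint depends on the absolute concentrations of both protein and detergent, and their effects need not cancel at a constant ratio. Raising them together can push the midpoint up, apparently because detergent helps more than protein hurts, even with many spare micelles. Scaling a recipe's concentrations to suit each variant's yield can therefore create false differences.

1. Log both molarities and the detergent-to-protein ratio, because the ratio alone does not define a sample. LDAO at 1% is approximately 43 mM.
2. Use a plentiful variant for two series, changing protein about fivefold with detergent held steady, and changing both about eightfold in proportion. This step matters most, since the first may lower the midpoint while the second raises it.
3. Inspect circular dichroism and oligomeric state beforehand, because scarce detergent can change the starting material.
4. Run both series at several speeds from 0.5 to 5°C/min, since quicker heating tends to raise midpoints. Use detergent-matched blanks to remove background at 340 nm.
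5. Fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)] to get midpoint Tm and width w consistently. Withhold Tm for flat traces, which cannot define one.
6. Chart Tm against concentration and speed to locate a linear region with low protein, good folding and complete transitions. A sensible first candidate is 5 µM protein, 1% LDAO and 1°C/min.
7. Lock all three settings for the panel, because even a linear response shifts the answer when a setting changes.
8. Repeat with separate preparations and melt by circular dichroism at 215 nm as a cross-check. Expect scattering midpoints to be several degrees lower. Irreversible aggregation prevents reading either as equilibrium stability.

Support for the concentration trends is limited to one barrel variant in LDAO. Helical proteins, bilayers and detergent-sensitive proteins may respond differently, so repeat step 2 for each new system.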